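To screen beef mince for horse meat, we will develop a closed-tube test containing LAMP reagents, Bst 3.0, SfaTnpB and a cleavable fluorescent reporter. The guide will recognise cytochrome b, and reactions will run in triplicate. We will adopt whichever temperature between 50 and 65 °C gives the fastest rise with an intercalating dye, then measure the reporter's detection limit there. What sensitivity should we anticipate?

Review: The proposal optimises an intermediate, although success is measured at the end of the chain. Those two measures can diverge when the last step supplies its own gain: additional intermediate buys little, while the conditions that produce it may disable that step.

The dye follows DNA synthesis, so it will favour the warmer reactions. Your readout depends on SfaTnpB, which in an unadjusted mix can give no signal from about 54 °C upward despite abundant product. Thermal inactivation and inhibition by excess amplicon are both plausible reasons. I would anticipate poor sensitivity, possibly with even pure horse DNA scoring negative.

This enzyme pair performs best around 46–48 °C, cooler than either LAMP convention or the nuclease's survival at 55 °C suggests. Amplification too slight to see on a gel is sufficient.

Please substitute a scan of the complete reaction at two-degree intervals from 42 to 54 °C, ranking reporter signal from 1,000 copies against matched blanks. Check whether primers and polymerase inhibit cleavage on a fixed amount of heat-inactivated amplicon. If they do, try a third of the primer concentration and about 30% less polymerase and other LAMP reagents. Then measure detection limits at the cooler temperatures, and verify the winner against qPCR on horse, donkey and beef extracts.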